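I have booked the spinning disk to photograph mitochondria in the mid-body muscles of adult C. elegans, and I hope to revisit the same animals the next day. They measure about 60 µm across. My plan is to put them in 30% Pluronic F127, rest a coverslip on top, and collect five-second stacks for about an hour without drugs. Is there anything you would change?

Yes, I would press them to half their thickness. Under a resting coverslip, adults cover about 120 µm every five seconds, and even a 40 µm gap permits some 24 µm. A 30 µm gap supplies enough friction to reach 1–2 µm. Your compression would be 1 − 30/60 = 0.5.

Stir uniform 30 µm polystyrene beads into your 30% w/v F127 at 4°C. Surround about ten worms in 10 µL of buffer with it, coat the coverslip, and press evenly onto one layer of beads within two minutes. Let it set near 25°C. Afterward, raise the coverslip and rinse the animals onto a plate with buffer.

Also cut each session to ten minutes, which worms tolerate well. An hour can cost about a fifth of their thrashing rate, and several hours can fragment mitochondria. Keep unmounted controls for comparison.

Success varies between labs, so measure landmark shifts over five seconds in several worms before cropping. A few microns of internal motion calls for registration, whereas tens of microns suggests that the coverslip sits too high.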